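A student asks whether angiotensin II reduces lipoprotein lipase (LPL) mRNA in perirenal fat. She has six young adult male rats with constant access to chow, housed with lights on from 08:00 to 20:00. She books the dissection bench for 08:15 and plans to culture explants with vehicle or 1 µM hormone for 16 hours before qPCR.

**1. What would a quick verdict of "no effect" get wrong?**

It would blame the hormone when the tissue was probably unresponsive at collection. Suppression appears to need phospholipase C β4 (PLCβ4), which is low at lights-on and high through the second half of the light phase. A night of eating does not make dawn tissue responsive.

**2. How should she change her booking?**

She should start at 14:00, six hours after lights-on, take the remaining rats soon afterward, and record the times. Moving to 10:30 would leave her at an untested hour near the unresponsive one. Food must stay available until euthanasia, because an overnight fast can erase the response.

**3. How can she verify that choice?**

The evidence is thin, so she should pilot 08:00 against 14:00, dividing each rat's fat between vehicle and hormone. She calculates ΔCt = LPL Ct − reference Ct, then ΔΔCt = treated ΔCt − vehicle ΔCt, and compares ΔΔCt between times. Fold change is 2^(−ΔΔCt), with values below one indicating suppression.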